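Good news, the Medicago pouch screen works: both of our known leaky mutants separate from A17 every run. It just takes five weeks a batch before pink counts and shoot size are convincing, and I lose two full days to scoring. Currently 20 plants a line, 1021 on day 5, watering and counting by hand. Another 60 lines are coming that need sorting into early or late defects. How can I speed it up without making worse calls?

I'd change the strain first. Sm1021 fixes poorly with A17, so much of your five weeks is probably spent waiting for healthy plants to pull ahead. It may also make a leaky line's defect look earlier, even when A17 nodulates on time. Sinorhizobium medicae WSM419 or S. meliloti WSM1022 should give clearer color and shoot differences, plausibly by three to four weeks. Run one pilot with both alongside 1021, using A17, your two leaky mutants and uninoculated A17, and score at 10, 14, 21 and 28 days after inoculation. Take the earliest date that separates both mutants, because a better partner can mask a weak defect. WSM1022 is the same species as 1021, while WSM419 is the better choice if your pouches run acidic.

Next, score less. Make one quick pass about 10 days after inoculation, recording nodules as none, few or normal, and a final pass for pink nodules and shoot size. With a good partner, absent or delayed bumps suggest an early defect, while timely nodules that stay white suggest a late one. Keep that first pass, since a delayed line can look like a fixation mutant at harvest. Photograph pouches under fixed lighting with a label, ruler and color card, measure green shoot area with a Fiji macro, and save full counts for borderline lines.

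You can probably drop to 10 or 12 plants a line, spread over at least three pouches. Check by subsampling your existing data to see how often the leaky mutants would have been miscalled. Run the 60 lines in three staggered batches of 20, each with A17 and both reference mutants, and repeat ambiguous lines with 20 plants. For watering, a bottle-top dispenser or peristaltic pump saves time and evens out moisture.

If the new strains blur your mutants, stay with 1021 for detecting defects and take the savings from imaging and fewer plants. Then retest delayed lines with 1021 and a better partner side by side before calling them early, and record any call that changes as strain dependent. Either way, resist adding nitrogen to hurry growth, as it shrinks the very difference you are scoring.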